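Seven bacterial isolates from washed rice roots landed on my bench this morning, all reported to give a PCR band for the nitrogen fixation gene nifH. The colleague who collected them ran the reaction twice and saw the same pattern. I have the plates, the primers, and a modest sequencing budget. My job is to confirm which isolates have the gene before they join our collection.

Most people would streak again and sequence the band, and that was my first thought too. Yet leftover template, even far below a thousandth of a carrier's level, can read as genuine nifH and remain detectable five passages later. Both checks could pass for a noncarrier.

With just seven isolates, I'll sequence their genomes instead. I'll accept nifH where it sits within recognizable flanking DNA at a read depth similar to or above the chromosome's. Before calling it absent, I'll search the raw reads, since assembly can drop plasmids.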